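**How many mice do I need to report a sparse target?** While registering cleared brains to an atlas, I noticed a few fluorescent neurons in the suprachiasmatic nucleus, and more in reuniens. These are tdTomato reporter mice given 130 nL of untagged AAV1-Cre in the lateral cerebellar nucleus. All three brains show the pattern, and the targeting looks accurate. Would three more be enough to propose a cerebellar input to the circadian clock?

More mice could just reproduce the same artifact. Even an accurate injection can infect parabrachial neurons, most likely because fluid follows the superior cerebellar peduncle, around which they sit. Their targets then light up as brightly as cerebellar ones. Reuniens cells are a warning of this, and suprachiasmatic cells may be too.

Reopen your image volumes and scroll forward along the peduncle through every ipsilateral parabrachial subdivision, including the external lateral one. Then look for dense central and basomedial amygdala fibers on that side, and remove brains with strong parabrachial output labeling.

Red parabrachial cells alone are ambiguous, because they also receive cerebellar synapses. Spend your next mice on smaller, more dorsal injections of GFP-tagged Cre. With acquisition settings unchanged, transsynaptic nuclei should be dim green, like those in ventrolateral thalamus, while infected ones should resemble the injection center. Discard substantially infected cases.

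Support for this explanation is limited, and your projection might exist. Treat it as undecided unless a retrograde tracer confined to the suprachiasmatic nucleus labels the lateral nucleus.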